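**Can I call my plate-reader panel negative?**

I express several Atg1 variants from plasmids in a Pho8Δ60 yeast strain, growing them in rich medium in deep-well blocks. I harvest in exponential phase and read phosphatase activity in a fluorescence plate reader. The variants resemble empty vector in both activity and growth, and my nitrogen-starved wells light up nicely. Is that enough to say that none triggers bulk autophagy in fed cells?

**Best answer**

Not yet. Stop the cells dividing and measure again.

Whatever instrument you use, you are reading a pool of activated enzyme that growth keeps diluting. At steady state, signal above background is roughly flux × doubling time / ln 2. With 90-minute doublings, a variant working at a fifth of the starvation rate gives only about a tenth of a four-hour starvation response. Equal growth does not help, because the gap between strains shrinks while background stays. Your starved wells hardly divide, so they escape the problem.

1. Maintain at least three cultures per construct, including empty vector, in log phase overnight at 30 °C. Add a synthetic-medium set if you can, since growth is slower and support for the method is best there.
2. Adjust to OD600 0.3, sample, and divide three ways. Use flasks so you can collect 15–20 OD units per sample.
3. Give nine volumes of the first portion one volume of fresh 2 M hydroxyurea in matching medium. The resulting 200 mM arrests cells in S phase. Rapamycin is unsuitable because it induces autophagy.
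4. Give the second plain medium and dilute it to maintain log phase. Starve the third of nitrogen for four hours.
5. Collect the fed portions at four and eight hours, following OD to verify that the drug slows growth.
6. Compare activity per protein among arrested cultures. An active variant climbs while empty vector stays level. If empty vector climbs too, drug stress confounds the test.

For hits, verify TORC1 activity by blotting Sch9 phospho-Thr737 beside starved cells. The signal should need Atg17 but not Atg19, and needing Atg11 does not establish selectivity.

The evidence comes from a single Atg13 allele, with dilution inferred, so also seek autophagic bodies in untreated pep4Δ derivatives by electron microscopy. Arrested cells still gain mass, which rules out reporting absolute flux.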